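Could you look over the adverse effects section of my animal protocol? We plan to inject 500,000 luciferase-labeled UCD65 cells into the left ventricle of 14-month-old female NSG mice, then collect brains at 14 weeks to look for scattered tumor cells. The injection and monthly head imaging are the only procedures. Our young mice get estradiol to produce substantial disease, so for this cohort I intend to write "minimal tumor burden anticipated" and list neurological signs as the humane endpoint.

Your mice will be over a year old, and at that age NSG females support UCD65 metastasis without added estradiol. Your experience with young animals would lead you to understate the harm, and head imaging with neurological checks could miss a mouse becoming ill from tumors elsewhere.

I would revise the section as follows.

1. State that tumors outside the brain are expected in virtually every animal, and brain lesions in roughly four out of five. Brain disease advances more slowly than in young mice given estradiol.
2. Image the head and body separately, comparing each with tumor-free background. I would schedule this weekly.
3. Agree on a systemic tumor burden limit with your veterinarian. Also require euthanasia for 15% weight loss, neurological deficits, or trouble eating or drinking.
4. Justify extra animals for age-related deaths, which take about a third and can take half of a group. Injecting 20 should leave around ten survivors with brain lesions.

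Replace "minimal tumor burden anticipated" with "progressive metastatic disease of the brain and body is expected," and request the corresponding level of monitoring.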